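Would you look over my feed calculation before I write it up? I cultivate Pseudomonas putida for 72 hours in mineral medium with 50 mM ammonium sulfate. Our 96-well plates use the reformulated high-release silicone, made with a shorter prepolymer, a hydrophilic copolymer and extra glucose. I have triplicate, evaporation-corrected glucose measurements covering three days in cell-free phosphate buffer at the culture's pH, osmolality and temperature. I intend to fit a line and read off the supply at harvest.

The high-release formulation is the deciding detail, and it makes your plan sound. Its glucose delivery is almost independent of ammonium, pH and osmolality. Had you used the standard commercial matrix, your 100 mM ammonium would have brought measurable delivery down to around half the buffer value. Your silicone lacks that sensitivity, although which change in its recipe is responsible remains unknown.

Go ahead with the data you have.

1. Express each reading as glucose mass per well, using the corrected volume.

2. Regress mass on time over the linear stretch to obtain m = v × t + m0. Estimate m0 from your own points, since this material has a bigger initial burst than the standard one.

3. Provided the line holds through harvest, evaluate it at 72 hours. A total in the region of 25 mg would be ordinary. Apply no ammonium factor or other adjustment taken from standard plates.

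4. Support any claim of glucose limitation in the normal way, with negligible leftover glucose and a low, level oxygen transfer rate after the batch phase.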